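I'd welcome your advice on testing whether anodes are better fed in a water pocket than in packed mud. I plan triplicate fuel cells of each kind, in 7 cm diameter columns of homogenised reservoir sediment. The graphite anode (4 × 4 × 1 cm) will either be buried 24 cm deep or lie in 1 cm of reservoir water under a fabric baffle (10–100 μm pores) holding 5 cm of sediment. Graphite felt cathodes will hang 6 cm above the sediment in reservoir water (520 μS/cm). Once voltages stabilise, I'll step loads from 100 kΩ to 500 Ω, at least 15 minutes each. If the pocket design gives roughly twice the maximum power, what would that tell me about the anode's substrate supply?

It would tell you very little about substrate supply, because the shorter ionic path in the pocket design could double the power by itself.

Current from the buried anode crosses 24 cm of sediment and 6 cm of water, whereas in the pocket design it crosses 5 cm of sediment, about 7 cm of water and the fabric. With a 38 cm² cross-section and 520 μS/cm, each centimetre of water adds about 50 Ω. If the sediment conducts between half as well and equally well, the rough totals are 1,500–2,700 Ω buried and 600–850 Ω in the pocket. Maximum power is approximately the open-circuit voltage squared divided by four times the internal resistance, so that difference could give up to about threefold, or less where electrode losses are substantial. Your replicates would all share this bias.

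Put both anodes under 5 cm of sediment, with the same baffle and electrode spacing. Measure ohmic resistance by impedance or current interruption, and record anode potential against a nearby reference electrode. Higher sustained current at the same anode potential would be much better evidence of improved supply.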